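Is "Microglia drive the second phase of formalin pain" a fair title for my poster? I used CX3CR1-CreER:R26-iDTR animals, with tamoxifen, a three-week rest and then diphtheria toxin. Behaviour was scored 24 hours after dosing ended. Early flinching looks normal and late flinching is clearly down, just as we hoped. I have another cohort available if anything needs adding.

Curves like yours can arise from losing microglia, macrophages or both, so their shape cannot justify that title. Resting after tamoxifen leaves dorsal root ganglion macrophages vulnerable, and at 24 hours they were probably gone too. Run your other cohort 72 hours after dosing ends, once those macrophages have repopulated and while spinal microglia are still depleted. That interval is only lightly documented, so immunostain cord, ganglia and paw skin from the animals you score. Credit microglia only if the effect persists with spinal counts low and the other two matching controls.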